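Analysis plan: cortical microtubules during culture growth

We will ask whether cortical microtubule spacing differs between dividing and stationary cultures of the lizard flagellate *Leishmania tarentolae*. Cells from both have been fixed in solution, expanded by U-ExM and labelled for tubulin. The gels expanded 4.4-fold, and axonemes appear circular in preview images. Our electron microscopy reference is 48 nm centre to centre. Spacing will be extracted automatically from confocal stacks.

The conventional approach would search narrowly around 48 × 4.4, or about 210 nm, but that window could exclude the real signal. Structures within a cell can expand by different amounts, probably because their compositions differ. The *Trypanosoma brucei* corset has a period near 300 nm, an apparent sixfold expansion, when gel size, cell length and axonemes indicate about 4.7-fold. Our circular axonemes therefore cannot calibrate the corset, and we will establish its period first.

1. For each condition, we will choose about ten patches near the coverslip, with microtubules parallel to the image plane. Unresolved bundles will be excluded.
2. We will image with a pinhole near 0.4 Airy units, 50–100 nm pixels and 100 nm z-steps, then make average-intensity projections of the corset planes alone.
3. We will search each two-dimensional Fourier transform broadly, perpendicular to the microtubules. The standard starting range of 0.8–2 times the prediction gives about 170–420 nm. Because expanded *Leishmania* corsets can exceed that, we will extend it to 500 nm.
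4. We will record the dominant band's limits in every patch, using period = 1/frequency.
5. We will accept a band only if its inverse transform reproduces the stripes and the inverse transform of everything else largely lacks them.
6. We will then fix the automated window, centring it on the measured mean and covering the variation across patches from both conditions.
7. We will report each condition's expanded period, its apparent local factor (period divided by 48 nm) and its gel factor. We will not treat period divided by 4.4 as native spacing.

Preparation will remain identical throughout, since adhering live cells to glass flattens them and concentrated sucrose shrinks gels by about a tenth. The local factor will inherit any error in the electron microscopy reference. A difference between conditions could reflect either native spacing or local swelling, so we will check it by electron microscopy before calling it native.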